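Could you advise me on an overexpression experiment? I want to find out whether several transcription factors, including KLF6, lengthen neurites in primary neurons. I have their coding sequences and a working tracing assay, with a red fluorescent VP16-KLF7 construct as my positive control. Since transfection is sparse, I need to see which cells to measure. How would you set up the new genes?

Start with each factor untagged and put the fluorescent marker on its own plasmid. Reusing a 2A-mCherry design is risky because tolerance differs even between close relatives. VP16-KLF7 functions upstream of 2A, whereas KLF6 can lose over half its effect and appear inactive.

1. Clone each wildtype sequence, including the stop codon, behind CMV. Make a matching EBFP control.
2. Combine one part EGFP plasmid with four parts factor or control plasmid, using the same total DNA throughout. Expect green cells lacking the factor to cost you about a tenth of the effect or less.
3. Confirm co-expression with antibodies, and change the mixture if necessary.
4. Include neurons from roughly week-old animals. Two to three days later, trace βIII-tubulin in 200 or more green neurons per condition, then compare culture means across at least three litters.

Many proteins tolerate 2A, and the KLF6 evidence is slim, so keep your validated positive control. For any new linked construct, measure mean lengths alongside the untagged gene and require (linked − control)/(untagged − control) to approach one.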